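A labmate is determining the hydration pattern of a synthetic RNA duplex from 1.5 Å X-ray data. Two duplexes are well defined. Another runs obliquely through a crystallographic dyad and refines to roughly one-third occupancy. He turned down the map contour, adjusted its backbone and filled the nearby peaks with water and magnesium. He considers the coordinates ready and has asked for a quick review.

Those solvent assignments are unsafe. The dyad lays a second orientation over the weak duplex, so a supposed magnesium could be its mate's phosphate, however the map is contoured.

I recommend a temporary threefold cell, once twinning, symmetry errors and superlattice reflections are excluded. He should choose the direction that allows duplex, mate and gap to follow without collisions, verifying that the space group still applies. For c, the indices become (h, k, 3l). The ordered duplexes go in three times and the weak one once, all at unit occupancy.

The essential move is extending the existing free-R flags over every unmeasured reflection. That makes REFMAC5 insert calculated terms and display each orientation separately. He can then rebuild, recopying the ordered duplexes every cycle and applying NCS restraints.

Because the map is mostly calculated, geometry and metal coordination deserve more trust than visual fit. Experience with this approach is slight. He should fold the model back, give the weak duplex and its solvent occupancy 0.33, refine once against the original reflections, and examine R-free and residual peaks before depositing.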